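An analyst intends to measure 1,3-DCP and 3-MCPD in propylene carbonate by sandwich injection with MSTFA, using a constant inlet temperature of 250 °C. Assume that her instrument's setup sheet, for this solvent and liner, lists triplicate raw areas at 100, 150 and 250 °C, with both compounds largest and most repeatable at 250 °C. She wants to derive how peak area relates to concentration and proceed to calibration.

Write area as A = k × C × y, where C is concentration, k covers injection volume and detector response, and y is the fraction silylated and transferred. With k and C fixed, the largest raw area identifies the largest y.

For these compounds, an inlet near 100 °C ordinarily beats 200–250 °C, but results differ between labs, so each should compare raw areas itself. Her setup sheet already supplies that comparison. Whatever governs y, it is highest at 250 °C on her instrument. She should keep 250 °C and calibrate there.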